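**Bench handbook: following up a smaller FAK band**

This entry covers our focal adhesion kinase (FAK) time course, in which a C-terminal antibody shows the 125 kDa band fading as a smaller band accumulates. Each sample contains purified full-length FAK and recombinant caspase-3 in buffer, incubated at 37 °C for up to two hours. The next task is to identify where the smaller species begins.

1. Confirm what is in the tube. In living cells, DNA damage can induce FAK-related non-kinase (FRNK) from an internal promoter while FAK declines separately, imitating cleavage. There, you would first ask whether the band appears without FAK. These reactions contain nothing that can transcribe or translate, so the accumulating band is a fragment. Proceed with ordinary mapping.

2. Incubate FAK alone, and also with enzyme pretreated with QVD-OPh. These routine controls check that cutting comes from the caspase and not from a contaminating protease.

3. Scale up an early time point that gives a clear product, because long digestions can introduce secondary cuts.

4. Transfer the product to PVDF and submit it for N-terminal sequencing. Its first residues locate the cut far more precisely than gel mobility does. Expect the cut to follow an aspartate.

5. Change that aspartate to alanine, purify the mutant, and digest it beside wild-type FAK. Loss of the product confirms the site, since the added substrate is its only possible source.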